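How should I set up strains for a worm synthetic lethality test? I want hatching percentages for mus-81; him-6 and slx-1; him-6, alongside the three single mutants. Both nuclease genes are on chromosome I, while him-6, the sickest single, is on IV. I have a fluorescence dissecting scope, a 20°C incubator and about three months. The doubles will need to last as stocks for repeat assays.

Best answer: Your animals will be bred from a maintenance stock whose genotype differs from the one you want to test. It is tempting to choose that stock purely for convenience, since its extra chromosomes are gone by the time you score. But ancestry can show up in a measurement, and if every animal has the same ancestry, consistent counts won't expose it.

The convenient choice here is him-6 over nT1. For both your doubles, that route gives 0% viable progeny, and you would conclude that the combination is completely lethal. Balancing chromosome I over hT2 gives about 15–20%. The reason is unknown and only one laboratory has compared them directly, but the hT2 figure is backed by continuing homozygous lines and second alleles.

Build mus-81/hT2; him-6 and slx-1/hT2; him-6 with GFP-marked hT2, after at least four outcrosses, and freeze them promptly. Pick non-green L4 hermaphrodites from green mothers and score the fraction of their eggs that hatch. Avoid later generations, whose viability fluctuates.

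Compare each double with the product of its singles. Roughly 0.84 times 0.43 predicts 36%, so 15–20% indicates a synthetic reduction. If you get zero, confirm it with a different balancer or genotyped offspring of unbalanced heterozygotes before calling it complete lethality.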